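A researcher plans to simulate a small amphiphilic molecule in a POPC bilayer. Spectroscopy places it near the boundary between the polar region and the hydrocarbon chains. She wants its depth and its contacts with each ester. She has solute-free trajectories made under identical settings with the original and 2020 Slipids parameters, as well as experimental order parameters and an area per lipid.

**1. The usual choice is the release with the best headgroup order and a correct area, yet this can misplace the esters. Why?**

Refitting the headgroup and glycerol changes how the chains leave the backbone. The 2020 release improves the former but roughly quadruples the sn-1 order error and makes the esters overlap. The area stays practically the same.

**2. What should she calculate from her trajectories?**

She needs S = ⟨3cos²θ − 1⟩/2 for individual hydrogens, θ being the C–H angle to the bilayer normal. She should score each chain against NMR separately from the headgroup and glycerol, and treat differences above 0.02 within the sn-1 C2 or C3 hydrogen pair as suspect. Measuring z from the bilayer center, she should then confirm that |z(sn-2)| − |z(sn-1)| for the esters is positive beyond block-averaged uncertainty.

**3. Which release should she expect to use, and with what reservations?**

These tests favor the original, although its glycerol contacts are less trustworthy. The evidence covers only pure POPC at one temperature, so any chain-specific solute result should be checked with both.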